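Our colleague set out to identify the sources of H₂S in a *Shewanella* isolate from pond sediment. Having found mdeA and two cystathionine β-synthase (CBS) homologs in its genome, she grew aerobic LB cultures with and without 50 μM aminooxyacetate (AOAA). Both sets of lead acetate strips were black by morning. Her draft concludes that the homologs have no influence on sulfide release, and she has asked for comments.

Saturated strips would hide the likeliest effect, which is an increase. Her homologs are probably CysK and CysM, cysteine synthases that consume sulfide. Blocking consumption while MdeA keeps producing would raise H₂S, even in LB at this dose. She should check the annotations, shorten exposure until controls are light brown, and quantify by methylene blue, normalizing to cell density. Because CysK inhibition remains an inference from one species, she should also delete cysK. A rise that complementation reverses, with little further response to AOAA, would support it.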